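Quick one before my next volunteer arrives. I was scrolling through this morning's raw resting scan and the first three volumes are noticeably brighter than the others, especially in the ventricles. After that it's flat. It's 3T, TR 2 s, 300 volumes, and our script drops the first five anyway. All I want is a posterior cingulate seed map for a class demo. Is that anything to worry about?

No, that's normal. The first few volumes are brighter because longitudinal magnetisation hasn't yet settled to its steady state. CSF has the longest T1, so the ventricles show it most. Dropping five volumes gives you 10 seconds, which covers what you saw and leaves 295, plenty for a posterior cingulate seed map.

Just make sure the drop happens before motion correction and filtering, so a bright volume doesn't become the reference, and that any confound files have the same 295 rows. Go ahead with your next volunteer on the same protocol.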